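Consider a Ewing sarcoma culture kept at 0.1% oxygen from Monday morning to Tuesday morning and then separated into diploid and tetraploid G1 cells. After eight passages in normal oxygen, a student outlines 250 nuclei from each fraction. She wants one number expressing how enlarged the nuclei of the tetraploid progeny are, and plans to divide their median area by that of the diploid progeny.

Let A be the median area of never-hypoxic diploid nuclei. At constant shape, area scales as volume^(2/3), so doubling volume gives about 1.6A.

Write the exposed tetraploid median as tA and the exposed diploid median as dA. The student's ratio is t/d, which equals the desired t only when d = 1.

Sorting cannot guarantee this eight passages later. Exposed diploids can enlarge after reoxygenation, possibly through delayed cytokinesis failure, while unexposed diploids stay at A. If t is 1.6 and d approaches 1.6, her ratio approaches one and the enlargement disappears from view.

Separating t from d therefore requires measuring A independently, in never-exposed diploids at passage eight. Transform every nucleus to log2(area / A). The two exposed medians then estimate log2(t) and log2(d).

Since d can change with time, measure every fraction after sorting, periodically, and at use, checking that A stays constant. The drift has limited evidence behind it, and tetraploid contamination would also raise d, so verify starting purity, repeat the sort, and confirm ploidy by chromosome counts.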